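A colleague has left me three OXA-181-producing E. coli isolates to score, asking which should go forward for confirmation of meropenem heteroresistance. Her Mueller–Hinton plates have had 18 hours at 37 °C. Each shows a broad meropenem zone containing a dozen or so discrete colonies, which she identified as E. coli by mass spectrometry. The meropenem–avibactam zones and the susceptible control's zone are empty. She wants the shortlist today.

Colonies within a meropenem zone can need 40 hours to show in OXA-48-like producers, which is why an empty overnight zone remains undetermined. None of these meropenem zones is empty, however. Each already contains colonies of the right species, and longer incubation could not undo that positive result. The clean control argues against failed disks, while the clean combination zones suggest dependence on an avibactam-sensitive enzyme.

I will write "screen-positive at 18 hours" for all three and forward them today for population analysis profiling and comparison of colony and parent minimum inhibitory concentrations.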